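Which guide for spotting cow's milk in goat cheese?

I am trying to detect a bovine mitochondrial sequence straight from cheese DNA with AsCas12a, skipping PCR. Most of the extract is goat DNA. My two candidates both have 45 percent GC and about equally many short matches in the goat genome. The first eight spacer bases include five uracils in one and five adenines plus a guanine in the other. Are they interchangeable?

Those five uracils beside the PAM stand out, given all that goat DNA. Background can slow guides severalfold differently despite equal numbers of PAM-plus-seed matches. Uracil-rich seeds tend to fare worst, while seeds with five or more purines out of eight and little GC fare best. Start with your adenine-rich candidate.

The pattern is untested for very scarce targets, so check both in triplicate, spiking a realistic amount of bovine target into goat DNA at your usual concentration. Subtract goat-only controls and pick the shorter time to half plateau.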